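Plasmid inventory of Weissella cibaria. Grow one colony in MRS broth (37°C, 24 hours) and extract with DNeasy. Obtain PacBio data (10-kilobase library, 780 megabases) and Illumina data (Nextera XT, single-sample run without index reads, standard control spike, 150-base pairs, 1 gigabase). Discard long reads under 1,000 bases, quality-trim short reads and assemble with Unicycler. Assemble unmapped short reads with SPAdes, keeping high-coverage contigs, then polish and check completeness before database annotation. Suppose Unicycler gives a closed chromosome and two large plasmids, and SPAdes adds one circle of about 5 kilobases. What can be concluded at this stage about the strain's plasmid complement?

Let's follow a 5-kilobase circle through the process. If it lives in Weissella, it comes through DNeasy, but can miss the 10-kilobase PacBio library because it stays circular or is removed as too short. Nextera still tags it, so appearing only in short reads doesn't count against it.

Now we follow another molecule, which never saw the cell. The standard Illumina control is a library of PhiX174, whose genome is a 5,386-base circle. It joins our sample just before loading, and without index reads, no demultiplexing separates them. Its reads survive quality trimming, fail to map to the Weissella assembly and reach SPAdes. Even a 1% spike gives about 10 megabases, or roughly 1,900-fold coverage, so it easily passes our filter and closes into a circle. Unicycler could also have recovered it, but we have no such circle there, and nothing in our plan explicitly removes it.

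We therefore have evidence for two large plasmids, pending annotation, while the small circle is most likely PhiX and shouldn't be counted. We should align it to PhiX174, remove matching reads and reassemble. Only if it doesn't match should we pursue a third plasmid, looking for a replication gene and confirming by PCR on the original DNA.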